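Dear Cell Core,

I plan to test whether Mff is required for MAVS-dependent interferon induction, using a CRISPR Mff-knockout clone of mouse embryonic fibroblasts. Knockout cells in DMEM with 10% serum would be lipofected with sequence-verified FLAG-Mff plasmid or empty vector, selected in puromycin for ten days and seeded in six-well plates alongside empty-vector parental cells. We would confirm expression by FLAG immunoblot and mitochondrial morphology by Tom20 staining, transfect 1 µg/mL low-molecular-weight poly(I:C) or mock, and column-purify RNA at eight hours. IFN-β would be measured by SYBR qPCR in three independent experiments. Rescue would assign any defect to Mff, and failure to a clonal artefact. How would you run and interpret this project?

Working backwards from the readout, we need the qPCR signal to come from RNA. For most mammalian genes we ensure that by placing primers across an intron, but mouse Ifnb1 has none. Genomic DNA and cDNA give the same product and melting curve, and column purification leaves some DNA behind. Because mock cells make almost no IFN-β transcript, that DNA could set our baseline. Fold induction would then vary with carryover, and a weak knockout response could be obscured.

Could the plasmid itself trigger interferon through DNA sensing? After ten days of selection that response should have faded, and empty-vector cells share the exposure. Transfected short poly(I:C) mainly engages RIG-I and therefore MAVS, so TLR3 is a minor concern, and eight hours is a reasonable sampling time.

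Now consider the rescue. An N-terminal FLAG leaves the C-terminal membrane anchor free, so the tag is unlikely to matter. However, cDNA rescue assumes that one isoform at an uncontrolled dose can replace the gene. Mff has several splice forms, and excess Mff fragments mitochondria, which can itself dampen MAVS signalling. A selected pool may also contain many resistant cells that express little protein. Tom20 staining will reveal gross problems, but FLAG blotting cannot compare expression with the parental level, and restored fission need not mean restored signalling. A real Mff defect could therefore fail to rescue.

Would the right isoform at the right dose be enough, then? We would still be assuming that the protein stays in its active state through selection, and first principles cannot tell us that. It has been found experimentally for Mff in fibroblasts that stably expressed wild-type protein can become heavily phosphorylated at its AMPK site, serine 146, and fail to restore IFN-β. That form still drives fission, so our blot and images could both look reassuring. Transient wild-type Mff and stable non-phosphorylatable S146A do rescue. The evidence is narrow, and why stable expression raises phosphorylation is unknown, but we risk discarding a true result as a clonal artefact.

We should therefore select an S146A line alongside the wild-type and vector lines, checking the site's numbering in our isoform. Routine DNase treatment will deal with the genomic DNA. If S146A restores IFN-β at eight hours, we assign the defect to Mff even if the wild-type construct fails, bearing in mind that the mutant does not restore normal AMPK control.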